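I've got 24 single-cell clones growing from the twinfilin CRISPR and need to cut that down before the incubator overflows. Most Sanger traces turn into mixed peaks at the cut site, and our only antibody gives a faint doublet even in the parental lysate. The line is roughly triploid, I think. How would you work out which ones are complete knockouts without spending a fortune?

I'd start by running the traces you already have through ICE or DECODR against a parental trace, then pay for amplicon sequencing on only the best six or so. Mixed peaks are expected whenever the alleles carry different indels, so many of these could be complete knockouts.

- Keep clones showing only frameshifts, with a good fit (R² above about 0.9). Three copies should give roughly equal thirds or a 2:1 split.
- Drop clones with appreciable wild-type sequence or an in-frame indel, since either may leave functional protein.
- Hold clones with one clean indel in reserve, because a large deletion could be hiding another allele from your primers. A 50:50 split raises the same concern, although the locus may simply have two or four copies.
- Set aside those with more than three or four alleles, as they are probably mixed.

If traces are messy before the cut too, repeat the PCR with a 500 to 700 bp product and read from about 200 bp away. Freeze the reserves now to clear the incubator.

Nanopore amplicon sequencing usually costs $15 to $30 per sample. Use a 2 to 3 kb product to catch larger deletions, and include the parental line. You want every allele disrupted and no wild-type reads above background.

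I wouldn't select on that antibody yet. The doublet could be twinfilin-1 and twinfilin-2, or just background. Run 30 to 50 µg of each finalist beside parental lysate and see whether a band near 40 kDa consistently disappears. If that stays ambiguous, targeted mass spectrometry on the final two or three is the best fallback. Reduced mRNA by qPCR is cheaper supporting evidence, though a true knockout can retain its transcript.

Carry three independent clones forward so that clonal quirks don't become your phenotype. Also check whether your line expresses the other twinfilin, since it can mask a perfectly good knockout.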